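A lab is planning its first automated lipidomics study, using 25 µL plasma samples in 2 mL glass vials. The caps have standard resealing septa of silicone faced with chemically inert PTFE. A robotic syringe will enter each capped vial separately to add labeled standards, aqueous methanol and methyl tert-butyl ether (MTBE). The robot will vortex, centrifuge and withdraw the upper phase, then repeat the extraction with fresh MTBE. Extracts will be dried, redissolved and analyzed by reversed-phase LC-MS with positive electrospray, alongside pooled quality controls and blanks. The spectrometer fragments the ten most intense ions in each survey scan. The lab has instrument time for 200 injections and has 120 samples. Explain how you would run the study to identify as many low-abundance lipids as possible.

With ten fragmentation slots per scan, a faint lipid gets identified only if stronger ions leave it room, so I need to know what will compete with it. Sample size is not my main worry, since 25 µL of plasma is ordinary for this extraction. Nor is instrument time, with 80 spare injections. Abundant phosphatidylcholines and triglycerides will take many slots, but I can exclude those in repeat runs of a pool.

Could the preparation add competitors? Glass avoids most plastic leachates, and PTFE resists MTBE. But that facing protects the silicone only while it is intact. The needle pierces it several times before the first vortex, and again before the second. The silicone reseals, whereas the PTFE stays torn, so solvent and vapor can reach the rubber through both extractions.

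I know as a matter of materials chemistry that ethers swell silicone and extract siloxane oligomers. These would follow the upper phase, and the larger ones would survive drying. They are retained on reversed phase and ionize well in positive mode, giving ladders spaced by about 74 mass units. They could therefore occupy fragmentation slots across much of the lipid gradient. Blanks would reveal them, but subtraction cannot recover spectra that were never acquired, and an exclusion list cannot undo ion suppression. I think contamination is likely, though I cannot predict its severity, and it is much cheaper to prevent than to discover after the plasma is gone.

I would therefore use silicone-free closures, such as PTFE-only discs, replacing pierced ones before each vortex because they do not reseal. Before committing samples, I would put blanks and pooled plasma through the full robotic sequence with both closures, comparing siloxane ladders and lipid identifications over about twelve injections.

Then I would run the 120 samples in random order, with roughly 30 quality control and conditioning injections and ten blanks. The remaining 28 would go to concentrated pool runs with iterative exclusion, whose identifications I would match back to individual samples by mass and retention time.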